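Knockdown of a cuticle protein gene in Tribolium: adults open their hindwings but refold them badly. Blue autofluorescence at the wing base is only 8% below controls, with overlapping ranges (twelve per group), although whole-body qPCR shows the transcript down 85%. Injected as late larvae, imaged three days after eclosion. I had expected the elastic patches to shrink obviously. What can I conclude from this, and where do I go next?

The knockdown appears to impair folding, but you have not shown that the patches changed. They could be mechanically faulty at normal brightness, since blue fluorescence is not specific to your protein. Alternatively, wing knockdown was weak or mistimed, or the defect lies elsewhere.

1. Check patch area and thickness blind in your existing images, then image the folding lines further out. If you used a 405 nm laser, recheck under widefield UV, since chitinous cuticle also fluoresces blue at 405 and could mask a loss of resilin.
2. Compare recoil in fresh, hydrated wings, and film refolding, including the abdominal pushes and elytra.
3. Run qPCR on pupal wings, when adult cuticle is being deposited. If knockdown is weak, increase the dose or inject closer to pupation.
4. Repeat with a non-overlapping dsRNA and a GFP dsRNA control, scoring at days three and ten to detect delayed maturation.

If recoil differs, use TEM to look for disordered cuticle.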